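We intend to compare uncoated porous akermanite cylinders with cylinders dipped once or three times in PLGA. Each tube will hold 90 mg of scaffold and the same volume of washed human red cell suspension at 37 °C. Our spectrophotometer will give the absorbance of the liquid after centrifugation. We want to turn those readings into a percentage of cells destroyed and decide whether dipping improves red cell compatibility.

Begin with what contributes to a reading. After a second spin, subtracting absorbance at 700 nm from that at 541 nm corrects for residual turbidity, and subtracting a cell-free blank removes the scaffold's contribution. Call the remainder A(t).

Untreated cells give N(t), and water-lysed cells give P(t). If the scaffold lyses a fraction f(t) of the otherwise intact cells, then

A(t) = N(t) + f(t)[P(t) − N(t)],

so hemolysis (%) = 100 × [A(t) − N(t)]/[P(t) − N(t)].

Every term depends on time, so controls and blanks must share the sample's incubation. Most importantly, f at one hour does not determine f at 24 hours. For akermanite it can start near zero for every scaffold, then reach roughly a third with bare ceramic and a fifth with PLGA, although your loading may give different amounts. One early reading would conceal that gap.

The equation also assumes released hemoglobin stays in solution. Test this by incubating dilute lysate with and without each scaffold for 24 hours, and count intact cells if the scaffold lowers the signal.

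Run separate triplicates for 1 and 24 hours, report both, and judge the dipping by the 24-hour values.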